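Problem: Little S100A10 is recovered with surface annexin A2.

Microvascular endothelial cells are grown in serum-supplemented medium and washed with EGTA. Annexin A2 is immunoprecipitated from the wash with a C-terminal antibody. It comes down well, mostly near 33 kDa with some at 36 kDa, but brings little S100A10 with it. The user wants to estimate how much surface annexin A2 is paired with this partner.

Likely cause: S100A10 binds the annexin's N-terminus, which the 33 kDa form has lost, so clipping can make pairing look rare. Blocking plasmin alone is unlikely to help. A chymotrypsin-like activity, probably supplied by serum, can account for most of the fragment, and plasmin yields another of almost equal size. Each keeps cutting when the other is inhibited.

Remedy: Remove existing surface protein with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Return the cells to medium already containing both 30 µM freshly added chymostatin and 0.66 µM α2-antiplasmin for up to 24 hours, then elute again.

Check: Blot beside untreated and single-inhibitor samples, using stripped-cell lysate to mark full length. A shifted or sharpened fragment suggests that one protease is still working. Repeat the immunoprecipitation once almost everything runs at 36 kDa.

Caution: This remedy rests on qualitative blots from one line, so recheck each cell type and serum lot. Blot the medium too, because plasmin inhibitors can increase release of membrane-bound annexin A2.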